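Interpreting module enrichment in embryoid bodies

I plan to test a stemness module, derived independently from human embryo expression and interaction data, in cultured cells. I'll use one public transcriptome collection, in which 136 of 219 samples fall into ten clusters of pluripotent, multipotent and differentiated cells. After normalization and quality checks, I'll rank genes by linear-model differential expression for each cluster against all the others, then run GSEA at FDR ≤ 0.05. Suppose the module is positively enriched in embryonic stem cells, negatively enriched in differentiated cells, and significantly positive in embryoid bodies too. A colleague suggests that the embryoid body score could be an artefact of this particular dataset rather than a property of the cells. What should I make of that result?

I first ask what an embryoid body contains. It is an aggregate of pluripotent cells partway through differentiation, often retaining undifferentiated cells and expressing early embryonic programmes. A module derived from human embryos should plausibly score well there.

Could the dataset produce the score anyway? Each cluster is ranked against all the others, so positive means higher than this particular mixture, which includes multipotent and differentiated cells. Against embryonic stem cells alone, embryoid bodies might well score negatively. That makes the result relative, but it doesn't make it false.

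A laboratory or batch effect is also possible, but it would have to raise this independently chosen gene set coherently. The expected signs in stem and differentiated cells don't exclude that, although they suggest the module is tracking biology, and retained early expression is the simpler explanation.

I would read the enrichment as most likely real: these embryoid bodies retain more of the module's expression than the rest of the collection. It doesn't show that they are as pluripotent as embryonic stem cells, or whether the signal comes from all cells or a residual subset. I would check their culture age and the leading-edge genes, and expect the score to decline in an independent differentiation time course.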